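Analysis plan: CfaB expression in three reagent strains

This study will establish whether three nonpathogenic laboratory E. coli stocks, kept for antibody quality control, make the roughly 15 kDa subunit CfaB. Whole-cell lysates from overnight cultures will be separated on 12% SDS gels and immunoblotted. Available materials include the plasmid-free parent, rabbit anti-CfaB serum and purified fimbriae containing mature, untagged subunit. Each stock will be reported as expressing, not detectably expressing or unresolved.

The positional reference on every gel, including the first, will be purified fimbriae added to parent lysate. CfaB can migrate more slowly amid lysate, so requiring a match to fimbriae alone could fail a sound stock.

All cultures will share growth conditions and be loaded at equal cell equivalents. The addition will precede sample buffer and approximate the test signal. Adjacent lanes will contain fimbriae alone, supplemented parent, test stocks and untreated parent.

The distance between the pure and supplemented bands will be recorded as the lysate shift. Because its magnitude is poorly established, the alignment tolerance will be derived from repeat runs of these controls before scoring.

A stock will be scored as expressing when its band matches the supplemented parent, lies near 15 kDa and has no counterpart in untreated parent. Stocks without a specific band will be scored as not detectably expressing. Others will remain unresolved pending addition of standard to their own lysate, where a single intensified band will support identity and a lasting doublet will prompt checks for incomplete processing or degradation.

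Any claim of surface display will require separate antibody agglutination.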